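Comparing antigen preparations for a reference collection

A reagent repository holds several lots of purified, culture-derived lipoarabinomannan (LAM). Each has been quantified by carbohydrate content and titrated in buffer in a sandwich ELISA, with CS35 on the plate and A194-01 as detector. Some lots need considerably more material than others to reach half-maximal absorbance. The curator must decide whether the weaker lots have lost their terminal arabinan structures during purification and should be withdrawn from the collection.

A native titration reports the termini that antibodies can reach, which may be far fewer than those present. Around a third or more can carry succinate within the epitope, so a weak lot may have an intact but heavily esterified arabinan. The decision should wait until the lots have been compared after mild alkaline deacylation, which cleaves esters and spares glycosidic bonds. Saturation can be expected at roughly an eighth to a tenth of the native concentration.

Divide each lot in two. To one half, add an equal volume of 0.5 N NaOH and incubate at 37 °C. Two hours is conventional, but sample at 30, 60 and 120 minutes to find the shortest fully effective time. Neutralize with equimolar acid and desalt. Give the other half premixed acid and base and identical handling, then equalize concentrations by recovered carbohydrate.

Coat wells with CS35 at 10 µg/mL and block with 1% BSA. Apply twofold dilutions in PBS from 12.5 ng/mL, continuing the treated series three or four steps further and widening either range until both baseline and plateau appear. After 90 minutes at room temperature, detect with biotinylated A194-01 at 250 ng/mL and streptavidin-HRP. Direct antigen coating is unsuitable because base removes the fatty acids that probably hold LAM on polystyrene.

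For each lot, calculate gain = native EC50 / deacylated EC50. Detection limits require a separate estimate from the blank mean plus three standard deviations. If a curve does not move, check recovery and the loss of succinate proton NMR signals near 2.4–2.6 ppm.

A weak lot that matches the others once all are treated is unlikely to have lost its termini. This does not prove masking, since aggregate dispersal may contribute. Nor does it qualify the lot for other antibodies, body fluids, or assays requiring lipid or ester groups.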